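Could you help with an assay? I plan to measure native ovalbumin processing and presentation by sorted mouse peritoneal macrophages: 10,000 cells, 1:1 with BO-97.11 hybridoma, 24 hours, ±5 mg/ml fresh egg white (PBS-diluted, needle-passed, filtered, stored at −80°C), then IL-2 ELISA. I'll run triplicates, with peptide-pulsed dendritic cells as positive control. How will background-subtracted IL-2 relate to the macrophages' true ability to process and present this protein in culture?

Background-subtracted IL-2 should be a fair relative measure of how well these macrophages take up, process and present ovalbumin. It should rise with the number of peptide–MHC II complexes displayed, although not proportionally, because the hybridoma has a threshold and a plateau.

The main way it could overstate their ability is if the extract contained fragments that loaded directly onto surface MHC II. That would require appreciable breakdown into peptides retaining the right epitope, which is a recognised concern with aged or commercially purified ovalbumin. Your preparation gives little opportunity for it. Fresh egg white is rich in protease inhibitors, native ovalbumin resists proteolysis, needle passage does not cut peptide bonds, and storage at −80°C essentially halts degradation. The signal should therefore come overwhelmingly from protein that the cells have processed.

Hybridomas also need little costimulation, so IL-2 mainly reports antigen display. Subtract the antigen-free cocultures and average your triplicates. If the peptide-pulsed dendritic cells respond well, a weak macrophage signal indicates weak presentation under these conditions.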